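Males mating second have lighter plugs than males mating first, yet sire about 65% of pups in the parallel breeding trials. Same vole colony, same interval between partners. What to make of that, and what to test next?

First check how plugs were assigned to males. If two pieces from one female were assigned by position, the weight difference may be an artefact. In bank voles, even after a clean split, the cervical piece can contain both males' material and the rear piece only part of the second male's, so some of his plug gets credited to his rival. How often this happens in your colony is uncertain, and confirming origin takes isotope labelling of one male.

Enter both males' masses as missing for split or apparently fused plugs, and report how many there were. Compare the remaining plugs, usually the second male's, with the same males' single-mating plugs collected after the same rest and delay, checking that recovery was equally complete. Also put a confidence interval on the 65% using litter as the unit, because littermates aren't independent and a small study may not exclude 50%.

If the difference survives, the two results are compatible, and my best bet is that mating order matters more than plug size. The second male probably dislodges the first plug and interrupts sperm transport, while his own stays undisturbed. Plug mass mostly reflects accessory gland secretion, so a lighter plug needn't mean fewer sperm.

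Timing is the next candidate. Voles generally ovulate in response to mating, so the first male may trigger ovulation while the second male's sperm are better timed for it. Second males may also transfer more sperm but less plug material, and meadow voles increase sperm numbers when they smell a rival.

For the next experiment, use the same males in both roles, with at least a week's rest and a fixed number of ejaculations. Estimate each male's plug size from single matings, or from seminal vesicle mass if it predicts those weights. Film the matings and search the cage for ejected plugs. Compare your usual interval with a clearly different one, including one gap of minutes and one of a couple of hours, while females remain receptive. Disrupted transport predicts a greater second-male advantage at the short gap, whereas ovulation timing predicts that it holds or grows as the second mating approaches ovulation. As a direct check, remove the plug after single matings at your usual interval and compare uterine and oviductal sperm counts with sham-handled controls.

If neither explains it, count sperm and weigh plugs after single matings with and without rival odour. More sperm with lighter plugs would support a shift in allocation. Where possible, genotype embryos as well as counting corpora lutea, since a second male can disrupt pregnancy in voles and pup counts hide early losses.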